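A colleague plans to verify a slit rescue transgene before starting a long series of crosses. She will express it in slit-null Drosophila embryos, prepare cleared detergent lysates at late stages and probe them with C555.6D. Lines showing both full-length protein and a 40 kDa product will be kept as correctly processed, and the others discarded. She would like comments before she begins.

The selection rule could throw away good lines. C555.6D detects Slit's C-terminal end, and in some embryo extracts the free fragment is rarely visible although the protein has been cut. Nor is 40 kDa the only place to look, since other preparations readily show it near 80 kDa. Nobody knows why labs differ, so she should see what her own wild-type extract gives.

The essential change is to probe both ends, using anti-Slit-N at 1:50,000 alongside C555.6D at 1:100, and to examine both size regions. Slit-N establishes cleavage, though not its efficiency. She can confirm an 80 kDa band with amontillado mutants, which have very little of it. A blot with neither fragment calls for a positive control before any line is judged.

If Slit-N is her only fragment, she should extract the insoluble pellet in hot SDS and blot that. She should also dissociate about 75 embryos in 500 µL of M3 insect medium with six loose-pestle Dounce strokes, pellet the cells and blot the medium, concentrating it only with a cutoff far below 40 kDa. Whichever fraction contains Slit-C should join her routine.

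Should both be empty, she can try collagenase, which yields a band near 40 kDa in some preparations, with unknown recovery. She should wash the cells in PBS and incubate them in 20 µL of PBS plus 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature. After seven minutes at 4,000 × g, the supernatant goes on the gel beside an enzyme-free sample. Digestion may release matrix-bound fragment, but it might also cut intact Slit. She must therefore incubate soluble full-length Slit with and without enzyme in parallel, and use the digest only if the enzyme makes no such band there.

I recommend taking every line with full-length Slit and Slit-N into the rescue crosses, even if Slit-C remains undetected.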